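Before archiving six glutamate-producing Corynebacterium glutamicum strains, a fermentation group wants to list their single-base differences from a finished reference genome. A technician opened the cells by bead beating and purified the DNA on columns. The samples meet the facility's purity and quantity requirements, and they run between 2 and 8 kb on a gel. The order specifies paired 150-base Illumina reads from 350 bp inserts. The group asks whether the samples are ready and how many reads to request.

Start from how the reads arise. Extraction produces fragments of length L, library preparation breaks these into inserts of length I, and the instrument reads both ends of each insert. The fraction of starting positions with room for a whole insert is approximately 1 − I/L.

Extraction becomes limiting when the desired insert approaches or exceeds L. That happens when a long-read library needs about 20 kb from this tough-walled species, and it is then worth lysing with Zymolyase, mixed detergents and DTT.

Here I is 350 bp. The fraction is above 0.8 even for 2 kb fragments and about 0.95 for 8 kb fragments. Bead breaks also fall in different places in different genome copies, so other molecules cover each break. The samples can be submitted as they are.

The number of read pairs follows from depth × genome size ÷ bases per pair. For 50-fold coverage, this is 50 × 3,300,000 ÷ 300, or 550,000 pairs per strain. Request somewhat more to allow for trimming and duplicates, then map and call variants normally.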